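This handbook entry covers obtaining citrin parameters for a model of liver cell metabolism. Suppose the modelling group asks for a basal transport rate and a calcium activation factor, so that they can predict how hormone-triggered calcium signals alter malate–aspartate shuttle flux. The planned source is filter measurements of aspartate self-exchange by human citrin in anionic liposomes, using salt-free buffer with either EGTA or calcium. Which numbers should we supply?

Do not supply the ratio from those two buffers. Chelating calcium without replacement can abolish citrin exchange in this system, and calcium can restore it without the sensor domain. The model would inherit a false switch. The physical cause remains uncertain, but magnesium gives full transport without calcium and removes the false activation.

1. Clear residual calcium so that the baseline is meaningful. A workable route is to treat buffers with 3 g/L Chelex 100 before adding magnesium, expose the protein to 50 mM EGTA and 50 mM EDTA for 30 minutes, and desalt into detergent buffer with 5 mM EGTA. This does not address the cation requirement.

2. Reconstitute in 5 mM EGTA with 3 mM MgCl₂, so that the vesicles have divalent cations from the outset.

3. Keep magnesium in both assay conditions. This is the essential step, because it stops calcium from being the only divalent cation. Use 20 mM HEPES, pH 7.4, 5 mM EGTA and about 1.5 mM free magnesium. Regard that level as provisional, since the requirement has not been established.

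4. Measure initial rates with no added calcium and with 1 mM free calcium, about 6 mM total. Match pH and free magnesium, accounting for EGTA binding, so that neither distorts the ratio.

5. Test sensor-free citrin both ways, because any response it shares does not need the sensor. Truncation can reduce activity, so verify transport and compare each construct with its own baseline.

6. Test a folded calcium-site mutant. Full activity is evidence against magnesium simply substituting at that site.

7. Repeat with more magnesium if calcium still stimulates, since the cation requirement may be only partly met.

8. Report the rate with magnesium alone as basal, and divide the rate with both ions by it to obtain the factor. Pass on a sensor-dependent factor only if stimulation persists and the active sensor-free construct lacks it. If magnesium restores transport and the rates agree, tell the modellers to omit direct calcium activation of citrin.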